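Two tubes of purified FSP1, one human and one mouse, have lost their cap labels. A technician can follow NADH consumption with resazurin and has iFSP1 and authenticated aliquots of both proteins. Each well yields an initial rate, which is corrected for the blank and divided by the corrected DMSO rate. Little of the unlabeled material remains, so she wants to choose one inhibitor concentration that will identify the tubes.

Although iFSP1 spares mouse FSP1 in cells, both purified enzymes respond. Assuming a Hill slope of 1, each retains f = 1/(1 + c/K), where c is dose and K is IC50. The separation is therefore Km/(Km + c) − Kh/(Kh + c), with m denoting mouse and h human. Setting its derivative to zero gives c = √(Kh × Km). Planning values of 0.33 and 13 μM give about 2 μM, leaving 14% and 86%. At 30 μM, the fractions fall to 1% and 30%, so neither tube looks resistant. She should titrate the authenticated aliquots under identical conditions and derive her dose and cutoffs from those curves.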